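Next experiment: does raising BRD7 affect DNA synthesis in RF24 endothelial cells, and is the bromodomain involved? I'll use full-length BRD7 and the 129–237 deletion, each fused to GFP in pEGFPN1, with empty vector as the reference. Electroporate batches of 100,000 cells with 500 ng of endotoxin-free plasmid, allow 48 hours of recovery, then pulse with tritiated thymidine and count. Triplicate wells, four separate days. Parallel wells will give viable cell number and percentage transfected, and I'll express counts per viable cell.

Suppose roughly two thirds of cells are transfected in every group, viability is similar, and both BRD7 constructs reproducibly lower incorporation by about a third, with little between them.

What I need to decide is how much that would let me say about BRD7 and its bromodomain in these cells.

My first question is whether lower counts could just reflect fewer or sicker cells. Similar viability and normalising per viable cell largely remove that explanation, and matched transfection makes the groups comparable. With two thirds transfected, a one-third fall implies roughly a halving in expressing cells, if the others are unaffected.

I also wonder whether loading the nucleus with a large fusion protein suppresses incorporation nonspecifically. Empty vector controls for electroporation and GFP, though not perfectly for that burden. Still, halving incorporation without harming viability would be a substantial effect, and growth restraint fits BRD7's known biology, so I favour a real response.

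Could the deletion comparison mislead me? Residues 129–237 cover essentially the whole bromodomain, and a misfolded or poorly expressed mutant would more likely lose activity than match full-length protein. High expression could mask a modest contribution, which limits how far I can generalise.

I would conclude that overexpressing BRD7-GFP reduces DNA synthesis, measured as thymidine incorporation per viable RF24 cell, by about a third, and that the bromodomain is not required for this effect under these conditions. That would not show that endogenous BRD7 works without its bromodomain, or distinguish fewer cells entering S phase from slower replication.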